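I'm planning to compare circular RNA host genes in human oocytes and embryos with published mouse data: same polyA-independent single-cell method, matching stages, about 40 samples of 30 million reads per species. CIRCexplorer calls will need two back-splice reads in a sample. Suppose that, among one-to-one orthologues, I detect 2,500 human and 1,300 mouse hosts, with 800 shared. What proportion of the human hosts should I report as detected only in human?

Report 68%. Of your 2,500 human hosts, 800 are shared, leaving 1,700 detected only in human, and 1,700 divided by 2,500 is 0.68.

My first thought with nearly twice as many hosts in one species is sequencing depth, because back-splice reads are rare and deeper libraries push more genes past a two-read threshold. But that explanation needs the human data to have been sampled substantially more heavily. You have about 40 samples of 30 million reads on each side, so roughly 1.2 billion reads per species, with the same library method, stages and calling rule. There is no depth imbalance here to account for the gap. Restricting the comparison to one-to-one orthologues also means that every human host has a mouse counterpart that could have been scored.

As for the denominator, you are asking about human hosts, so it is 2,500. The combined set of 3,000 genes would answer a different question. Looking from the mouse side, 800 of 1,300, or about 62%, are also detected in human, and 500 are detected only in mouse.

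Your phrase "detected only in human" is the right one, since it describes exactly what was measured. I would write: "Among one-to-one orthologues, 1,700 of 2,500 human circular RNA host genes (68%) were detected only in human, while 800 (32%) were also detected in mouse."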